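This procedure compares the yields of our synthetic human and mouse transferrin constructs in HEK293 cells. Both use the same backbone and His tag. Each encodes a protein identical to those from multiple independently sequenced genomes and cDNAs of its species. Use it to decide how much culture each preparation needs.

1. Blot serial dilutions from equal culture volumes, because only unsaturated bands give a usable ratio.
2. Keep the existing designs. Unconfirmed references can conceal damaging in-frame errors, such as the probable misassembly near residue 614 that deprives RefSeq rhesus lymphocryptovirus gH of a cysteine and cripples expression. Independent sequences already confirm every transferrin residue, which rules this out.
3. Average background-corrected tag signals across separate transfections, because DNA uptake varies.
4. Scale culture volume inversely to measured yield, since authentic homologues can differ.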